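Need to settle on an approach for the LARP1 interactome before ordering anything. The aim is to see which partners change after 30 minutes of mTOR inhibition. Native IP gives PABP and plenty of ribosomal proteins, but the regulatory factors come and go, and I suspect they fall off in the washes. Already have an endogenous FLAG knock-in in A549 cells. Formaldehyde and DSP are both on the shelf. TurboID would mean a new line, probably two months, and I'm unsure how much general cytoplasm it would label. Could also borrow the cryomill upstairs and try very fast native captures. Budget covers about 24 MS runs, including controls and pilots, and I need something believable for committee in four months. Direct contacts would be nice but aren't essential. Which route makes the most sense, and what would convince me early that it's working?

I'll use DSP with the existing FLAG line, since it tackles wash losses and I can start now. TurboID would consume half my time, and cryomilling would still allow dissociation after thawing.

1. I'll pilot by western with 0, 1, 3, 10, 30, 100 and 500 µM fresh DSP in PBS for 10 minutes at room temperature, then quench with 50 mM Tris and capture for an hour without reductant. I'm going that low because the usual 0.5 to 1 mM can send baits in large RNA-protein assemblies into the pellet during clearing. LARP1 may tolerate more, especially with this short incubation, so I'll blot equal cell equivalents of supernatant and pellet under reducing conditions at each dose.
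2. I'll compare vehicle with 250 nM Torin1 for 30 minutes, keeping treatments present during crosslinking. Phospho-4E-BP1 must stay high in vehicle cells, because PBS itself can suppress mTOR.
3. I'll spend four runs on a pilot and twelve on four biological replicates each of vehicle, Torin1 and crosslinked parental cells (two per treatment). That leaves eight for repeats or RNase-treated samples to test RNA dependence.

By week three, I'd be convinced by a regulator such as RAPTOR surviving washes better than in native IP across three preparations, with good LARP1 recovery and a clean parental control. I'll take the lowest dose that does this without shifting LARP1 into the pellet, and normalise MS changes to bait.

If DSP fails, I'll try 0.1% formaldehyde for 10 minutes, which can go straight into medium. If both compromise FLAG capture, I'll borrow the cryomill.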